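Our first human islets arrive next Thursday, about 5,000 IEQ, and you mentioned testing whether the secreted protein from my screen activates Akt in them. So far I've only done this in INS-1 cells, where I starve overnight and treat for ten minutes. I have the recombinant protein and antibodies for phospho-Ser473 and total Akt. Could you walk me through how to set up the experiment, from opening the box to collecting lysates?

I'd rest the islets for a day or two, then use a two-hour starvation, since overnight can stress them. On arrival, spin at about 200 g for one minute and resuspend in CMRL 1066 (5.5 mM glucose) with 10% FBS, glutamine and antibiotics, without insulin supplements. Culture in non-treated dishes at 37°C, changing the medium next morning.

Handpick about 150 similarly sized islets per sample. Run vehicle, your effective INS-1 dose, a tenfold higher dose and 100 ng/mL IGF-1 as a positive control, in triplicate. That takes 1,800 islets. If purity is poor, drop to duplicates.

Shipped human islets can respond poorly even to IGF-1, partly through mTOR/S6K1 feedback, making a negative result hard to interpret. This varies between labs, so check yours. Treat spare, unstarved islets for 90 minutes in culture medium with vehicle, IGF-1 or your protein, each with and without 20 µM MSDC-0160, which damps mTOR and may restore the response. Use any leftovers for 5 and 30 minute treatments.

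For the main set, wash twice and starve in roughly 5 mL Krebs buffer with 2.8 mM glucose and 0.1% BSA, refreshing it halfway, because secreted insulin can raise basal pAkt. Transfer to low-binding tubes, let the islets settle, and replace the buffer with warm treatment solution for ten minutes. Stagger the tubes to keep timing exact.

Stop on ice, spin briefly, wash once with ice-cold PBS and remove it all with a fine tip, watching the loose pellet. Add 40 µL RIPA with fresh protease and phosphatase inhibitors, sonicate briefly and leave on ice for 20 minutes. Clear at 14,000 g for ten minutes at 4°C and store at −80°C. Plan on 10 to 15 µg per lane.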